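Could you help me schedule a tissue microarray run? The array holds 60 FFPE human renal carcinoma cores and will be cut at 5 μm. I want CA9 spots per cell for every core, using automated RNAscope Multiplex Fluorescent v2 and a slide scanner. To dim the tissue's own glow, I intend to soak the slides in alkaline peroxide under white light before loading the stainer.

Schedule that soak midway through the run. Done before the probes bind, it gives poorer staining, at least anecdotally, and cores undergo the same chemistry as whole sections. Kidney tumor tissue bleached after amplification shows spots that software can count.

Have the stainer stop after AMP3. Rinse the slides in PBS, lay them in a clear dish of 4.5% hydrogen peroxide and 24 mM NaOH in PBS, and leave it on a white lightbox for 30 minutes. Wash thoroughly with sterile deionized water and wash buffer, then restart at the first HRP reagent.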